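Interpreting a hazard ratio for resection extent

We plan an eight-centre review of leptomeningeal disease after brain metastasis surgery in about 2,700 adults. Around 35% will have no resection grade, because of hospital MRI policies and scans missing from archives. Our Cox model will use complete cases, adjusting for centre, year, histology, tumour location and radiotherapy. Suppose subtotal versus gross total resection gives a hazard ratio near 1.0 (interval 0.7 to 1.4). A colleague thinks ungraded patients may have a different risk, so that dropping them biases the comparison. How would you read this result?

A resection grade reaches the model only if a postoperative scan is ordered, archived and read. Losses at those steps leave about 1,750 patients, and those left behind may well have a different risk of leptomeningeal disease. A different baseline risk does not itself bias the hazard ratio, however. Selection would have to depend on outcome, beyond the adjusted covariates, and do so differently in the two resection groups. Hiding a true ratio of 1.5 would require, roughly, losing an extra third of the subtotal cases destined for leptomeningeal disease. Hospital policy and archive gaps mainly track centre and year, which are both in the model, and offer little route to such selective loss.

Graded patients must then survive and be followed long enough for disease to be recorded. Those with subtotal resections may die sooner, which could lower their cumulative incidence. A Cox model censoring at death still estimates the rate among patients alive and at risk, so this limits what the number describes without invalidating it.

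The result is best read as showing no evident adjusted association between resection extent and the hazard of leptomeningeal disease, with anything from about 30% lower to 40% higher remaining compatible with the data. It argues against a large association but does not establish equivalence. Given the stated reasons for missingness, the complete-case analysis is reasonable, and the exclusions mainly cost precision and some generalisability to hospitals that rarely scan. The colleague's concern is unlikely to change that reading.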